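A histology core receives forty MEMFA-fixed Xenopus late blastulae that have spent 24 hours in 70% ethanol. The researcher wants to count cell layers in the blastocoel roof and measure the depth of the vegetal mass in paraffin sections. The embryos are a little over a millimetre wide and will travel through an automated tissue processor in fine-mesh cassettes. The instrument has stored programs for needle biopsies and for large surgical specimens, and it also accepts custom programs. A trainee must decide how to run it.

**1. Does the size of the embryos justify the biopsy program?**

No. Biopsy programs clear briefly, which also suits the familiar warning that xylene embrittles tissue. These embryos are dense with yolk, however, and are reported to section better after overnight clearing. Slow release of alcohol from yolk, which would obstruct wax, is a possible but untested cause.

**2. What should the trainee enter instead?**

The program should run absolute ethanol for one hour, absolute isopropanol for one hour, **pure xylene for 12–16 hours** at room temperature, and paraffin at 65°C for one hour. An evening start allows morning embedding, followed by cutting at 8–10 μm. The overnight wait belongs in xylene, so the embryos should be collected promptly from the wax.

**3. How should the program be checked?**

Support for the timing is qualitative, and processors differ in agitation and vacuum. The trainee should run spare siblings, vary only clearing, and compare the share of intact sections per embryo. A soft or missing centre first suggests incomplete dehydration, clearing or infiltration.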